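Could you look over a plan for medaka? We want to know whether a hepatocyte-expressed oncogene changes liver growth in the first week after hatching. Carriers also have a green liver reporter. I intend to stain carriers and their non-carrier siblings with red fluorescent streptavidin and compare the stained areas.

Photograph the green reporter as well. In zebrafish overexpressing UHRF1-EGFP in hepatocytes, streptavidin staining can disappear by seven days after fertilization while siblings still stain, so a shared stain can give a false size difference. Your medaka might behave similarly.

Stain both groups together, early and at the endpoint, and count unstained livers without discarding them. Compare both labels with a nuclear-counterstain outline, since reporters may overlook altered tissue too. Keep streptavidin if it fills every group's livers. Otherwise trace carriers by reporter and siblings by stain, or use anatomy throughout if neither label fits.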